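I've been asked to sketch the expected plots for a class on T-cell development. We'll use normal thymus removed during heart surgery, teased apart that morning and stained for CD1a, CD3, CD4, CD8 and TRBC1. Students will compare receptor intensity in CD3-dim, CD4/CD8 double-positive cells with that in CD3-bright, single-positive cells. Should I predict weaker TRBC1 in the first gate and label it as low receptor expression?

I'd be giving a biological meaning to a faint signal from one antibody, which is risky when nothing independent accounts for the faintness. Among mature T cells, TRBC1-only staining can produce spurious dim subsets, and reading those as clones leads to overdiagnosis.

That error needs an unexplained dim subset to be taken as evidence of shared ancestry. These cells, however, are thymocytes selected for low CD3. CD3 and the receptor reach the surface together, so dim TRBC is expected at this stage, and the exercise claims nothing more.

The usual reading stands. I'll draw negative to dim TRBC1 in the immature gate, and separate negative and bright peaks in the mature one. The label will say that surface receptor increases with maturation, and the panel can run as written.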